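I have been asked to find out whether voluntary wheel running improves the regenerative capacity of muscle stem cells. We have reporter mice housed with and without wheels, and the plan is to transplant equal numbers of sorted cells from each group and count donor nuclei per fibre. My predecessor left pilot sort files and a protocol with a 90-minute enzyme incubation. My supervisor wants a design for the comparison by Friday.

My readout depends on what survives isolation. Digestion turns on p38 and JNK, which compromise survival and engraftment without any time in culture. With the inherited protocol, I could mistake a difference in tolerance of digestion for a difference in regenerative capacity. Ice at the end cannot prevent that, so both groups need early kinase inhibition and a short digest.

I will add inhibitors from DMSO stocks each morning. Full strength means 10 µM SB202190 and 2.5 µM SP600125.

1. I will collect muscle in HBSS containing 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. I will mince it in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. I will incubate at 37 °C, shaking gently every 10 minutes. After 20 minutes and a brief settling, the upper phase goes into ice-cold HBSS/BSA with full-strength inhibitors. The fragments get fresh solution for a final 20 minutes.
4. I will pool the fractions, filter at 40 µm and spin for 10 minutes at 300 × g.
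5. I will lyse red cells for 10 minutes at full inhibitor strength and wash at one-tenth.
6. After staining for 45 minutes on ice, I will sort live cells negative for lineage markers and SCA1 and positive for CD34 and α7-integrin. Staining, sorting and collection buffers all stay at full strength.

Before using the runners, I need a DMSO-only comparison on spare tissue. I expect the inhibitors to lower phospho-HSP27 and phospho-c-JUN after digestion, raise Pax7 and Calcr transcripts, and lower Myod1 and Cdkn1a. Support for better grafting is still slim, so I should pilot that too.

If we later ask whether running changes quiescence itself, I will need muscle fixed before dissociation, because these drugs leave Fos induction and the early PAX7 loss intact.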